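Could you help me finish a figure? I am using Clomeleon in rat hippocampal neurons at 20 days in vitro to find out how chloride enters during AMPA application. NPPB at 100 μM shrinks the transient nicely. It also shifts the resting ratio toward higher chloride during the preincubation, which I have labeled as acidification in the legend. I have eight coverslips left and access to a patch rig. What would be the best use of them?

Use them to test that legend. NPPB can depolarize neurons, drawing chloride through routes it leaves unblocked, so your shift may be real chloride.

Give four coverslips to imaging. Establish a baseline in tetrodotoxin and vehicle, then add NPPB alone and allow three to four minutes for settling. Do this in normal saline and in gluconate saline containing about 8 mM chloride. A shift that needs external chloride favors influx, while one that remains points toward pH or optical interference. Include a pH indicator if possible, as gluconate substitution can move pH too.

Give three to gramicidin recordings. Measure voltage under NPPB, AMPA and the combination, and find the chloride reversal potential. Passive entry requires a voltage positive to reversal. If AMPA still reaches its usual voltage, reduced excitation doesn't explain the smaller transient.

On the last, image while clamping voltage during NPPB addition. The causal link is not firmly established, and this tests it directly.

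In the figure, show baseline shift, peak above the new baseline and recovery separately.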